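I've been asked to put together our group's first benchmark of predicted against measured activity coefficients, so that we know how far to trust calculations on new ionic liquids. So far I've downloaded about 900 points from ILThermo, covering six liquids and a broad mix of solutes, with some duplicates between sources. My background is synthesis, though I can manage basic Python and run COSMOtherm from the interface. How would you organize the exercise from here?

I'd aim for a table of typical errors by solute class and ionic liquid, for each calculation level. Take one liquid and about ten varied solutes through the whole process first, so that mistakes are cheap to fix.

Keep the downloads untouched and use pandas to build one file with a row per measurement, recording cation, anion, solute identifier, class, temperature, value, uncertainty, method and source. Keep only infinite-dilution data for now. Remove republished copies, but retain independent repeats, because their scatter shows how much agreement you can expect. Flag chromatographic alkane values without an adsorption check, as these can be too low.

Compare BP-SVP-AM1, BP-TZVP and BP-TZVPD-FINE, each with its own parameterization and matching COSMO files. Include the cheapest, because a higher level can shift the bias without reducing it. In diethyl phosphate liquids, for example, BP-SVP-AM1 can be closest for hydrocarbons and FINE for alcohols, ketones and ethers. That ordering may not hold elsewhere, so check it against your own data.

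Treat conformers consistently and enter each liquid as an equimolar mixture of ions. Check the mole fraction convention, since experiments count an ion pair as one molecule. Infinite-dilution values calculated on a separate-ion basis must be halved, unless the software has already converted them. Once the pilot works, use its input file as a template for Python to generate the rest at the measured temperatures.

Compare in ln gamma, reporting mean signed error, root mean square error and rank correlation for each class and liquid. Choose the level for each class by root mean square error, since the ranking can be excellent even when the values are far off. An error of 0.7 is about a factor of two. For the main summary, use one point per solute and liquid near a common temperature, so that long temperature series don't dominate. Make a parity plot coloured by class, and check the worst outliers against the original papers.

If you fit a correction, test it by leaving out one whole liquid at a time, because a random split will flatter it. Six liquids only support conclusions about close relatives, so for a new anion family, measure five or so varied solutes before trusting the predictions.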